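A protein that bursts no more red blood cells than buffer does is easily declared harmless. But washed cells can burst in buffer alone, and added protein can protect them, probably by coating surfaces. Real damage may show only against an inert protein such as albumin.

Likewise, a nematode's response to glucose may be dismissed as osmotic because L-glucose, its unmetabolised mirror image, produces it too. The mirror image can itself be active, as comparison with an unrelated solute, sorbitol, reveals.

Both controls mimic the effect being sought, so subtracting them erases it.

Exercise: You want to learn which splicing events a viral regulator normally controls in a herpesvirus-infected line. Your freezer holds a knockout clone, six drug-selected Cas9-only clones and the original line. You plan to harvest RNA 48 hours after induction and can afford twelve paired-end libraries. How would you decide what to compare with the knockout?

Solution: The Cas9-only clones, like the buffer and L-glucose, are merely presumed neutral. Selected controls can resemble partial knockouts, with far less regulator than the original line despite a visible band and continued lytic replication. The evidence comes from one line, but such a control could conceal all except the most sensitive targets, making a null result uninformative.

Here the remedy is to measure the control, since another clone could be equally low. Induce all eight cultures together. Blot them beside a dilution series of parental lysate, with loading and induction markers. Sequence triplicates of the knockout, the parental line and two controls near the parental level. If none comes close, use those libraries on knockout cells with the protein restored at graded doses up to that level.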